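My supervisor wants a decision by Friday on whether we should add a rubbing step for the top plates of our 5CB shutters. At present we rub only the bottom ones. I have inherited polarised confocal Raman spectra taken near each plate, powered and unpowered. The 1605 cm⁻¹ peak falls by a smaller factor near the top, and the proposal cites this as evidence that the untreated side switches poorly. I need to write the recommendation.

That explanation is tempting, but the gap could be mostly optical. Powering the cell changes its refractive index, so the focus and collected signal change differently at the two depths. Before recommending anything, I will divide each 1605 cm⁻¹ intensity, S, by the polarisation-insensitive 625 cm⁻¹ intensity, N, from the same spectrum. Then I will compare R = (S_off/N_off)/(S_on/N_on) between the plates, including the noise in N. A surviving gap supports different reorientation. If it vanishes, these ratios give us no reason to add the rubbing step.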